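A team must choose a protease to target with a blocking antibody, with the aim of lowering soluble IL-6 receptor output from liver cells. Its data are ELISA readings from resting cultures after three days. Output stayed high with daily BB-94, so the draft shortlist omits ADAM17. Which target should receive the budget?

These readings reflect days of constitutive release, which can persist through high, daily doses of BB-94 or GM6001 even when it requires ADAM17. Restore ADAM17 to the shortlist and let stable knockdown decide. Use two independent shRNAs, confirm depletion before and after collection, and compare soluble receptor per cell with a non-targeting control. Retain ADAM17 if both lower output. Inhibition by TIMP-3, but not TIMP-1 or TIMP-2, in viable cells adds support. Evidence for this drug failure is limited, so run BB-94 alongside before committing funds.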